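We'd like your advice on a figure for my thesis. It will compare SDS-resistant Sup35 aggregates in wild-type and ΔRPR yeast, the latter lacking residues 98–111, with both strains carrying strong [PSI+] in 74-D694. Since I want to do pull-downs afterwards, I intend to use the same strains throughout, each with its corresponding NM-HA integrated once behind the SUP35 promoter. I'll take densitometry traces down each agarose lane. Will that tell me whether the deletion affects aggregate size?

It would give you the wrong answer. ΔRPR aggregates are a little larger than wild-type ones, and that gap closes when each strain makes its matching NM-HA. A single copy at the native promoter is enough to do it.

Build the figure around strains with no tracer. Confirm that their Sup35 levels match, run them in neighbouring SDD-AGE lanes, blot with anti-Sup35 and repeat from independent cultures. Merely changing the antibody on your NM-HA strains won't help, since the fragment would still be in the cells.

For the pull-downs, integrate full-length Sup35 with three HA epitopes between the M and C domains, using each strain's own allele. This version retains the ΔRPR shift. It still adds a gene copy, so compare your tagged pair against the untagged pair before relying on it.

The mutant fragment binds more chaperones than the full-length mutant does, but whether that explains the lost shift is unsettled. You needn't resolve it for your thesis figure. Report size from the untagged strains and do the pull-downs with the verified full-length tag.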